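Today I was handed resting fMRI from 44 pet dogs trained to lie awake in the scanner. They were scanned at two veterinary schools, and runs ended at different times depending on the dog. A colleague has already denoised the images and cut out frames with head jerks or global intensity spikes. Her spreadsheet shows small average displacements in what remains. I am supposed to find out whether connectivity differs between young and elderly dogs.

My first thought is to correlate connectivity with her displacement column and move on. But that column describes only the good frames. A dog that alternates between perfect stillness and violent sniffing could match one that never stirred, despite having half as much usable data. I need to test the loss itself.

I will add two columns, frames scrubbed and proportion retained. The runs differ in length, so these are not interchangeable.

Next I will fix 1,000 random grey matter voxels in template space and calculate their pairwise connectivity in every dog. Taking each school separately, so that scanner differences cannot confound things, I will correlate every connection with each of my three columns. Shuffling a column among dogs many times gives me its null distribution. I want the observed and null densities to share over 95% of their area for every column.

If even one misses, I will reconsider the denoising and look at individual animals. Each dog's connectivity histogram should peak near zero with a slightly positive mean. Corrupted images and irreparable template alignments go out. So do dogs with motion more than three interquartile ranges above the upper quartile, or retention more than three below the lower quartile. I will use proportions there, as counts would punish the dogs that stayed longest.

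Then I will rerun all three checks. If a failure persists, I can remove the dog with the lowest retention, retest, and stop as soon as everything passes. If that starts eating up the sample, I need better denoising instead.

The 95% line is a convention with limited support from human scans, so I will look at the curves too and see how much shuffled datasets vary among themselves. A pass will not clear every connection. I will settle all this before looking at age, and report every overlap before and after exclusions.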